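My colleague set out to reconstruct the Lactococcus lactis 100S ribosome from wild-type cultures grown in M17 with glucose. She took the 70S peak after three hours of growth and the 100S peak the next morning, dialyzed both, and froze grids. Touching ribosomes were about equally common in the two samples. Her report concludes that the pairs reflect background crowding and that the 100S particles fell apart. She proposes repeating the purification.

The conclusion holds only if the 70S sample lacks dimers, and that cannot be assumed. L. lactis has long-form hibernation promoting factor (HPF), which dimerizes by itself. Ribosomes collected as monomers can therefore have a spare HPF binding domain, which probably joins them to vacant ribosomes later. Similar micrographs could mean that both samples contain many genuine 100S particles.

She should keep both datasets and examine the pairs. Crowding gives assorted contacts, whereas dimers repeatedly meet 30S to 30S, with some rotation between partners. She should then hand-count dimers (D) and monomers (M), reporting 2D/(2D+M) as a property of each grid. Confirmed dimers can be classified together with source tags and combined if the tags intermingle.

The supporting evidence is limited to one protocol, so a direct check is worthwhile. She can run the dialyzed 70S material through another gradient and immunoblot it for HPF. A fresh 100S peak would establish pairing before freezing. Measuring true background calls for a strain with HPF, or its C-terminal dimerization domain, deleted.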